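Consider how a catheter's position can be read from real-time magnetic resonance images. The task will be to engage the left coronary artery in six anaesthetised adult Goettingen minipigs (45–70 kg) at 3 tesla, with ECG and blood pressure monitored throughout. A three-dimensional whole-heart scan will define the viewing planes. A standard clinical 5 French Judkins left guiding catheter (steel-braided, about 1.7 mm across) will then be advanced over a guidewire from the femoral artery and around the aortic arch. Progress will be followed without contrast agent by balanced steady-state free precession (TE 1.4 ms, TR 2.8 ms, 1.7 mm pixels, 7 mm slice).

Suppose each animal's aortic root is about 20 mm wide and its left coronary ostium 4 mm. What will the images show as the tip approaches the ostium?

Let's start with what makes the picture. Balanced steady-state free precession shows blood as bright, provided its protons stay near resonance. The catheter gives no signal, so we hope to see a dark line about one pixel wide. Displacement alone would make it fairly faint, because the catheter fills only about a quarter of our 7 mm slice.

Now we add the steel. With a TR of 2.8 ms, the first dark band falls about 180 Hz off resonance, only 1.4 parts per million at 3 tesla. Drawing stainless steel into braid wire typically leaves it partly ferromagnetic, so it disturbs the field well beyond the catheter wall. We get signal loss, displaced signal and surrounding bands. The short echo time limits dephasing but does not remove those bands.

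How much can we tolerate? A void of 2 mm radius already matches the ostium, and one of 10 mm spans the root. The exact size depends on alloy and orientation, but a rough expectation is a centimetre to several centimetres across. The Judkins curve also puts some segments across the main field, where the disturbance is strong. A few millimetres of unbraided tip would probably lie within it.

What would we see if the tip missed and sat in the sinus? We would get much the same dark patch over the ostium. Our earlier whole-heart scan locates the artery but cannot locate the tip within that patch, and a normal ECG and blood pressure fit either position.

We should therefore expect a large moving void with banding that obscures much or all of the root, hiding both tip and ostium and preventing confirmation of engagement. We need a nonmetallic catheter with a small tip marker or active coil, plus an MR-compatible guidewire, checked in a phantom for artefact and radiofrequency heating. A small selective injection of dilute gadolinium can then confirm engagement.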